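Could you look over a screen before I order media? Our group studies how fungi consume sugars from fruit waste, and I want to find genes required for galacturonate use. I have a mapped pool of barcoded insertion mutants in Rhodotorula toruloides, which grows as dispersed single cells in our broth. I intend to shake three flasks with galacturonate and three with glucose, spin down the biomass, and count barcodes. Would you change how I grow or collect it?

Keep your flasks. Liquid screens become unreliable when the harvest is mycelium, possibly because connected hyphae never remix and lucky germlings take over. That situation calls for agar cultures and a harvest of fresh conidia. Your organism grows as dispersed cells, so each pellet already samples a mixed population.

Save some inoculum, grow both sets for similar numbers of doublings, and calculate log2(final barcode share / initial barcode share), averaged by gene. Once you have checked that the replicates agree, pursue genes that fall on galacturonate compared with both the inoculum and glucose.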